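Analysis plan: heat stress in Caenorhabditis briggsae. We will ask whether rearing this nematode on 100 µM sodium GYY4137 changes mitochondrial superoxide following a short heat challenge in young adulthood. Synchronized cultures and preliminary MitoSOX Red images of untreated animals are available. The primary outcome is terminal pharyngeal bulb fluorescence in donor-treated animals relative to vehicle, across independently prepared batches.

Give the donor and the dye on separate plates, and examine their compatibility before using any animals. Sharing plates would save a transfer, but 100 µM sodium GYY4137 can quench 10 µM MitoSOX in NGM. The resulting darkness would resemble protection from heat, and unstained or heat-only controls would not expose the error. Because the loss occurs in the plate, changing species offers no safeguard. The evidence is narrow, and separate staining still needs validation.

Start with four kinds of seeded plate lacking nematodes: vehicle only, donor only, probe with vehicle, and probe with donor. Use the intended order of addition and incubation conditions, and record color and fluorescence. Make the same combinations in buffer with xanthine and xanthine oxidase, so that there is oxidized probe to measure. Report (probe with donor − donor only) / (probe with vehicle − vehicle only). Regard co-exposure as unreliable if this lies below one by more than the replicates vary.

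For the main experiment, rear L1 larvae to young adulthood at 20°C on dye-free treatment plates, then apply the heat challenge. Wash three times with M9. Move both groups onto one batch of donor-free plates with MitoSOX at 10 µM, calculated over the full agar volume, and keep them dark. Set the duration beforehand as the minimum that distinguishes vehicle animals clearly from autofluorescence, since the donor's effect may decay after removal. Allow one hour on seeded plates without either reagent to empty the gut. Hold acquisition settings constant and quantify unprocessed images.

In each batch, expose extra controls to donor immediately before washing. Dimming suggests carryover, although normal staining leaves internalized donor untested. Measure membrane potential alongside, since depolarized mitochondria accumulate less probe.

Compare groups within batches. Flag readings close to background as possible assay failure, and conclude that superoxide fell only if an independent redox measurement supports it.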